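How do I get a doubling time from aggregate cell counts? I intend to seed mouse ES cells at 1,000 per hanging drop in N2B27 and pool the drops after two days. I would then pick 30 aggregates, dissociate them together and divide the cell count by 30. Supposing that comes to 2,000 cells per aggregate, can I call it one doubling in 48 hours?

No, because those aggregates will not each have started with 1,000 cells. In N2B27, these cells form several unequal aggregates per drop. The familiar single aggregate is what you get with serum and LIF.

With a mean of k aggregates per drop, the average starting number is at most 1,000/k. If k were four, and assuming every seeded cell joined an aggregate, growth would be from 250 to 2,000 cells. Net doubling time is 48 hours divided by log2(final/starting), so you would get 16 hours instead of 48. Picking the most conspicuous aggregates would add another bias.

If the question concerns drops specifically, photograph about ten intact ones at 48 hours to find k, and sample aggregates of every size.

Otherwise, non-adherent, round-bottomed 96-well plates are your best bet. They are not proven to give better or more uniform aggregates under matched conditions, but each well gives one with a known input. Seed a counted suspension into those, and use the cells seeded per well as your starting number.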